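Does a sharp band tell you when a product formed? SpyCatcher and SpyTag are proteins whose permanent joining is measured on a gel. Samples boiled and then stored can apparently continue coupling, possibly because SpyCatcher refolds, and the late product looks identical to the early one. A measurement includes everything that happened before separation.

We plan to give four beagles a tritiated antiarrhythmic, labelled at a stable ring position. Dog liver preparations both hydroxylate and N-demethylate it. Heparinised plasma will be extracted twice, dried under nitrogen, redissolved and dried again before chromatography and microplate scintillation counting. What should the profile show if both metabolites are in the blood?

This plan also puts several steps between sampling and separation. Any unstable constituent will dwindle during them, and its product will grow.

- The stored gel sample corresponds to the extract being concentrated.
- The uncoupled partners correspond to the hydroxylated metabolite, if it is an N-hydroxymethyl compound able to lose formaldehyde.
- The extra coupled protein corresponds to extra N-desmethyl drug.

Suspect, then, a small or absent hydroxylated peak and an enlarged N-desmethyl peak. A real exposure in dogs could go unrecorded.

Long workups for accelerator mass spectrometry probably erase such metabolites from human plasma in this way, while radioactivity recovery stays high. Whether this one behaves likewise needs testing. A gel can simply be run sooner, but counting may require concentration, so use a second method.

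Before accepting a missing peak, take reserved frozen plasma, precipitate its protein once in the cold, and inject promptly for high-resolution LC-MS without drying. Run the concentrated extract alongside it. Loss during preparation should show as a lower ratio of hydroxylated metabolite to parent in the concentrated extract.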